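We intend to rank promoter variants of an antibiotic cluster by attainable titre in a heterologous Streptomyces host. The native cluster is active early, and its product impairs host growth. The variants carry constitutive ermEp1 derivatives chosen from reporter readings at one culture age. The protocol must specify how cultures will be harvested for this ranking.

A single reporter reading establishes neither onset nor duration. Such replacements can delay and prolong pamamycin production in S. albus, so harvesting at the parent's optimum risks underrating our variants too.

We will first follow parent and variants in triplicate from matched inocula, assuming no direction of shift. Product and biomass will be measured every 12 h from 0 to 96 h, plus 18 h, and rising cultures will be extended. Matching curves will justify the parent's harvest time. Otherwise, we will first try ranking strains at individually chosen harvests.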